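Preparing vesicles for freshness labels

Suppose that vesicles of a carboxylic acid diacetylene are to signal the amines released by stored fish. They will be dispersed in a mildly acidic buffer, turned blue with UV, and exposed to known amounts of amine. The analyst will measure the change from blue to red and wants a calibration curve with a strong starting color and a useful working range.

Choose the irradiation pH separately from the sensing pH, because weak polymerization leaves little color to change. Acid weakens the reaction in a certain glutamate-bearing diacetylene amphiphile, which is grounds for testing these vesicles too.

Expose 5 mM dispersions at pH 5, 7 and 9, and a neutral one containing the buffer's salt, to identical UV for 15 minutes. Compare absorbance gains integrated from 400 to 700 nm. If any is cloudy, dilute all equally and repeat. Keep pH 7 unless another condition clearly matches or exceeds its blue color gain, then calibrate in the final label formulation.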